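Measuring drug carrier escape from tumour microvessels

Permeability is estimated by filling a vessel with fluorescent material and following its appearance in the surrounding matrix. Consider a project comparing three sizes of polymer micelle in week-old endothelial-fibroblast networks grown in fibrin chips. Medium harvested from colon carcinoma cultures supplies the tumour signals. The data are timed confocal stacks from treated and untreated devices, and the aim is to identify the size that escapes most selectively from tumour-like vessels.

The calculation assumes that vessels fill properly, which makes the culture recipe the first decision. An equal mixture of harvested and fresh media is generally too strong. Although tumour-associated markers climb at fractions of one-half and beyond, the architecture becomes too distorted for dependable filling. Low tissue fluorescence may then simply mean that the micelles never arrived.

A fraction near one-third is the appropriate starting point. Networks receive complete medium for one day, after which supplemental VEGF and FGF are omitted from treated and control devices alike. Harvested medium is introduced a day later, with other additives held at standard final strength. On day seven, passage of 70 kDa dextran is confirmed before any micelles are applied.

Two uncertainties call for a preliminary run. The dose boundary is qualitative and derives from one colorectal line, so fractions at and below one-third should be screened for altered shape with reliable perfusion. Furthermore, although this dose was established with early withdrawal, continuous supplementation can yield perfusable unconditioned networks. Both regimens should therefore be tried in treated and untreated devices.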